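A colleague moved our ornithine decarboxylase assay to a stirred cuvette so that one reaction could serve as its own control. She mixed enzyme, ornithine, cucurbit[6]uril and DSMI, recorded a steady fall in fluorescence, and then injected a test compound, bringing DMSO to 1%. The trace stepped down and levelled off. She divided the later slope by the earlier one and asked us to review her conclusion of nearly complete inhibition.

Comparing slopes before and after injection assumes an unchanged reporter, yet DMSO itself displaces DSMI from cucurbit[6]uril. Roughly 0.056% halves the signal, and 1% leaves around a twentieth. Her trace would flatten even with fully active enzyme, and subtracting a vehicle injection cannot recover the response.

She should inject an aqueous stock. Failing that, she should run the reaction separately and promptly read timed samples diluted 200-fold into reporter, giving 0.005% DMSO. She should verify that approximate ceiling by titration, and check that the diluted product is detectable with compound present.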